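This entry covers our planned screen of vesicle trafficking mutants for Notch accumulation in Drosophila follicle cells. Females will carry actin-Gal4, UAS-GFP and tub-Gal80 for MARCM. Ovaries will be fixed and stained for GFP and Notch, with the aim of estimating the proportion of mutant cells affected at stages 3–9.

1. **Stage chambers first, and score through stage 5 beside control clones.** From stage 6, one set of such stocks shows apparently leaky GFP, of undetermined cause. Including non-mutant cells would understate the phenotype.

2. **Test later stages in flies lacking only FLP.** Stocks may differ. Match heat shock, temperature, dissection, staining, imaging and Gal80 copies, as extra Gal80 could mask leak.

3. **Where controls turn green, use loss of ubiquitin-driven nuclear RFP.** This marker does not depend on Gal80.

4. **Separate those ovarioles with needles, and fix before pipetting with 1000 µl tips.** Damage removes RFP and some other proteins.

5. **Screen for false clones.** Exclude patches with condensed DNA and diffuse nuclear signals. Distrust residual marker or dim adjacent nurse cells. Seek twin spots outside the naturally bright polar and stalk cells.

Is this certain to work? No. Some early leak remains possible, and gentle handling and screening can leave false clones. It is a workable procedure, so accept green cells after stage 5 only with dark controls, and otherwise use screened RFP-negative clones.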